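**Confirming chief cell ablation in the Lgr5-DTR stomach corpus**

**Why Lgr5 mRNA misleads**

In the corpus of young male Lgr5-DTR-eGFP mice, chief cells stained for gastric intrinsic factor (GIF) are lost 24 hours after three daily diphtheria toxin doses, yet Lgr5 qPCR shows no detectable decrease. In situ hybridization also stays positive, because the remaining gland and isthmus cells express Lgr5. Requiring Lgr5 loss could therefore make you reject successfully ablated mice.

Increased R-spondin 3 (Rspo3) may induce Lgr5 in survivors, but this has not been shown. Alternatively, the toxin may spare cells with low Lgr5, which then make up more of the sample. Either way, GIF staining reports chief cell loss, not removal of every Lgr5+ cell.

**Scoring ablation by GIF**

1. Inject 50 µg/kg toxin intraperitoneally on three consecutive days, giving controls PBS.
2. Harvest 24 hours after the last dose. This is a workable time, since GIF starts returning by day three.
3. Fix matched longitudinal strips from the greater curvature overnight in 4% paraformaldehyde, and embed in paraffin. Save unfixed corpus for RNA.
4. After antigen retrieval, stain overnight for GIF, starting at 1:400 and adjusting for your antibody.
5. Count GIF+ cells blind in vertically cut glands. For each mouse, depletion is 1 − (GIF+ cells per gland ÷ control mean).
6. Confirm by H&E that the cells themselves are missing.

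Increased Ki67 staining and Rspo3 mRNA are supporting signs of injury, but are not specific to ablation.

**Other injuries and tissues**

After high-dose tamoxifen, bulk Lgr5 does fall on day one, so qPCR reflects that injury, although in situ signal rises in the gland and isthmus. Whether Lgr5 mRNA tracks ablation after a single toxin dose, in females, or in the antrum is not established.

**Checking Lgr5 in your mice**

Results differ between labs, so compare GIF, H&E and Lgr5 qPCR in at least three treated and three control stomachs. If chief cells disappear but Lgr5 holds, rely on staining. If both fall, qPCR can support staining. If chief cells remain, review genotype, toxin, dosing and timing. If you cannot run this comparison, judge ablation by GIF staining.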